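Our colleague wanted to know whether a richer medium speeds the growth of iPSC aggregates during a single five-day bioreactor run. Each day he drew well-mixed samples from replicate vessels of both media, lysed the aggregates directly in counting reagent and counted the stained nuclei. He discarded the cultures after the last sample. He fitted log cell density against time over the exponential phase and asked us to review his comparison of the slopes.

His analysis is appropriate. Counts can mislead after a medium change when they follow stirred enzymatic dissociation, because cells destroyed in the vessel go uncounted even though viability stays high. His counts came from aggregates sampled straight from the culture, with no stirred digestion between growth and measurement. A harvest recovery check would therefore add nothing to this question.

He should keep one slope per vessel, calculate doubling time as ln(2) divided by the natural-log slope, and report the difference between media with its confidence interval.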